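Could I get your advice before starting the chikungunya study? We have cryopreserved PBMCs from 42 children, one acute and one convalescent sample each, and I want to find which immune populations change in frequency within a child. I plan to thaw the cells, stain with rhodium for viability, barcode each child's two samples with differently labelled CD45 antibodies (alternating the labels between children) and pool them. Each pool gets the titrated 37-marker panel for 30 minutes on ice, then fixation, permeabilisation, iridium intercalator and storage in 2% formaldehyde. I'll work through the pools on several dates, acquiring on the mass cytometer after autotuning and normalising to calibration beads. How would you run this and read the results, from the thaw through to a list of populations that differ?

I'd run it as planned and read the results as paired differences within each child. Thaw each pair together, wash, count, stain for viability, barcode and wash again before pooling similar cell numbers. After acquisition, normalise, remove beads, dead cells and doublets, and debarcode, discarding events with both labels.

Define populations on both timepoints together, by gating or clustering, and express each as a fraction of that sample's live single cells. Use paired Wilcoxon tests or a count model with a child effect, then correct for false discovery rate. Your list is the populations that pass, each with its direction, effect size and confidence interval.

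Could working across several dates distort that list? Staining and sensitivity will vary a little, but a day effect would have to treat acute and convalescent cells differently to create a false change. Each pair shares one tube, one antibody cocktail and one acquisition, so those shifts largely cancel within the child. Alternating the CD45 labels also balances any label effect, so spreading the work out is fine.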